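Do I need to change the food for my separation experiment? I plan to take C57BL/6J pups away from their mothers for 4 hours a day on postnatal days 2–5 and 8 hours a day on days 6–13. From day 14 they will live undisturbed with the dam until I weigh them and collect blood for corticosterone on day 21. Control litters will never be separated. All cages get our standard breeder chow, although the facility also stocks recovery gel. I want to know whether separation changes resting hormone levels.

Keep the breeder chow in every cage and run the comparison as you planned it.

Food becomes a deciding factor when separated C57BL/6J pups are also weaned at day 14. Those pups depend entirely on what you put in the cage for the following week. On recovery gel alone, they reach day 21 underweight and with raised corticosterone, whereas on moistened complete chow both measures stay near those of dam-reared controls. In that design, the weaning food has to be chosen, reported and matched as part of the treatment.

Your pups remain with their mother right up to the blood draw. Both groups can nurse and nibble the same chow, so there is no weaning diet to influence the result, and a gel group would answer a question you aren't asking.

Assign whole litters to separation or control, sample both groups at the same time of day, and collect blood promptly after disturbing each cage. Then compare litter means and report the difference as your estimate of the effect of the separation schedule.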